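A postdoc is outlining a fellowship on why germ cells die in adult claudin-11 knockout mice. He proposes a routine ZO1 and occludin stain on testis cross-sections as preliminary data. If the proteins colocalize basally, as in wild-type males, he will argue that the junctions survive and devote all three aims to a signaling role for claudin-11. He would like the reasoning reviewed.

He will see colocalization, but his premise is wrong. In these adult knockouts, sections preserve that pattern while ZO1 is fragmented in whole-mounted tubules, Sertoli cells lose their close membrane contacts, and even antibody-sized tracers get through. The stain therefore cannot exclude barrier failure as a reason for germ cell death.

His preliminary figure should pair sections with ZO1 whole mounts from the opposite testes, include age-matched controls, and show tracer entry in separate testes. He should rewrite the aims on the basis that the barrier is open.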